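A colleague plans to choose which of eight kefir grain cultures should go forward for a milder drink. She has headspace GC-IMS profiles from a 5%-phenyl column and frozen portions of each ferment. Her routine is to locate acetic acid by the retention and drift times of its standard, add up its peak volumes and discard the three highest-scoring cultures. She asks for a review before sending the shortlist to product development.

Assay acetic acid in the frozen portions before discarding any culture. On one GC-IMS setup, kefir can hold hundreds of mg/L without giving an acid signal, while ethyl acetate matches two of the acid's peaks and diacetyl a third. Your score could therefore penalise fruity or buttery cultures. Other labs get different results, even with this column type, so find out how your instrument behaves.

Inject each of the three compounds alone. Then compare each high scorer with similar ferments holding at least as much assayed acid, because finding acid in the liquid does not show that it made the peaks. If those ferments lack the peaks, provisionally rename only the ones matching your ethyl acetate or diacetyl.

Should diacetyl overlap the acid, raise the drift tube to about 120 °C if the hardware permits. That setting may not transfer between instruments, so repeat all three standards. For any remaining overlap, try a polar column.

Your usual matching is fine once the standards separate and the acid responds in kefir. For this shortlist, rank the cultures on the liquid assay.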